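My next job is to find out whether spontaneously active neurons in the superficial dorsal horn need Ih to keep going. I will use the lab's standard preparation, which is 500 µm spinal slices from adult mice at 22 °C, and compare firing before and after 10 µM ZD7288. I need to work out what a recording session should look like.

My instinct is to give the drug a quarter of an hour, but in this preparation near-complete block of Ih can take well over an hour. If a cell is still firing while part of the current remains, I have no grounds for calling it independent. The session has to be built around that wait.

I'll start with half an hour in 5 µM NBQX and 20 µM picrotoxin, using the closing five minutes as my baseline. Then I'll add ZD7288 on top for 90 minutes and count spontaneous spikes over the final five. A rate at or below one fifth of baseline will count as inhibition.

Two hours is long enough for a cell to run down, so I need vehicle recordings of the same length. Even with those, silence will be evidence for dependence rather than proof, since the drug might be acting on something else too.

I'll reserve two hours per recording and call no cell resistant before its 90 minutes in ZD7288 are up.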